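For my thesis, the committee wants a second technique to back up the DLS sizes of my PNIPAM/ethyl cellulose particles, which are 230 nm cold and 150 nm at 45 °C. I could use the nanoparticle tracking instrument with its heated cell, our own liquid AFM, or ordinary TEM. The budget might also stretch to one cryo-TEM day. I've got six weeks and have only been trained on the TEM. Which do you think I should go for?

I'd go for nanoparticle tracking with the heated cell. It measures hydrodynamic size in liquid at both temperatures, 150 to 230 nm is comfortably within its range, and training usually takes only a day or two. Because it sizes particles individually, it also tests whether a few large ones are skewing your DLS.

Book training now and aim for a trial run by week two. Dilute to roughly 10⁸ to 10⁹ particles per mL in the same medium as for DLS, filtered beforehand, and run a blank. Record five 60 second videos at your cold temperature, at 45 °C and again after cooling, ideally for three preparations. Allow ten minutes to equilibrate and check that the software uses the right viscosity. Degassing the diluent helps prevent bubbles in the warm cell.

Expect somewhat smaller sizes than DLS gives, because tracking is number weighted. A similar shrinkage ratio, around 0.65 in diameter, is the persuasive result. If your PNIPAM is uncrosslinked, faster heating and dilution may both reduce the hot size, so use the same direct jump to 45 °C and reading time on both instruments, record the heating rates, and try more dilute DLS samples if the ratios disagree. Swollen particles scatter less, so check the camera level at each temperature to avoid missing the faint ones.

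Since you're already trained, add an afternoon of negatively stained TEM to show shape and uniformity. Drying shrinks and flattens these particles, so it won't validate either hydrated size, but it does provide evidence independent of diffusion.

Ask the committee this week whether that pairing satisfies them, as tracking and DLS both rely on Brownian motion. If they want direct imaging of hydrated particles, or your thesis claims a core and shell, use the cryo-TEM day with an experienced operator. The swollen PNIPAM may be barely visible, and the warm state needs vitrifying from a heated chamber. Cryo-TEM is also your fallback if tracking fails, so check the waiting list now. I'd skip liquid AFM, since learning to immobilise and image soft particles could take all six weeks.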